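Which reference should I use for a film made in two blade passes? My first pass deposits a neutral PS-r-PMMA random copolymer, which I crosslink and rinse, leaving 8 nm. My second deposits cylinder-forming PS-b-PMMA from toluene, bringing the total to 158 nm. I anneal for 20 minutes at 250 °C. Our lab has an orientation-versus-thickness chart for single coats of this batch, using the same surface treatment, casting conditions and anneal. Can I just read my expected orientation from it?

Yes, read the chart at 150 nm.

The number of passes matters when block copolymer is coated over a surviving layer of block copolymer. On heating, the two layers can apparently microphase-separate before their boundary heals, and the orientation selected then can persist through a long anneal. In that case, you would predict from how each thin layer orders and how the layers join.

Your first pass, however, is a crosslinked random copolymer. It has no long blocks to separate into domains, and it serves as the neutral surface. All the material that can form cylinders arrives in one coat, just as it did for your chart. The ordinary procedure applies.

1. Subtract the underlayer from the total thickness. Here, 158 minus 8 gives 150 nm of block copolymer. Measure several spots, since blade coats can vary along the direction of travel.

2. Look up that thickness and take the listed orientation as your prediction. If your measured range spans a change in orientation on the chart, allow for a mixture.

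3. Anneal for 20 minutes at 250 °C in the same atmosphere used for the chart. Quench below the glass transition, for example on a cool metal block.

4. Image several areas from above, away from the edges. Dots are consistent with vertical cylinders, while stripes suggest cylinders lying in the plane.

5. If you need the orientation throughout the depth, examine a cross-section. Infiltrate the PMMA with metal oxide, remove the polymer, and image a cleaved edge by SEM. This is routine for a film this thick, because the surface can hide a different interior.

If the result disagrees with the chart, check thickness, actual wafer temperature and underlayer neutrality. You have no need for half-thickness references or a timed series comparing stacked and single coats, because your sample contains only one layer that orders.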